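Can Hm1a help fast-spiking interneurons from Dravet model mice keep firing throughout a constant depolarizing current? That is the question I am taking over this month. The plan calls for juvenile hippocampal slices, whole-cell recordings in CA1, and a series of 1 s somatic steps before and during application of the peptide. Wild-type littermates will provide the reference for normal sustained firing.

Seeing Hm1a and long steps together makes me pause. When the aim is to learn whether juvenile CA1 cells respond at all, step rates can give a false negative. That job calls for a synaptic stimulus held at its initial half-success strength, plus threshold from short pulses.

Here, though, the question is whether cells keep firing under constant current. A long step measures precisely that. If threshold fell and synaptic spikes became more reliable while the trains stayed just as weak, our answer would still be no. Steps can also reveal Hm1a in fast-spiking interneurons from Dravet models, so the design fits. This is how I'll do it.

1. I'll identify fast-spiking cells using criteria fixed beforehand, including spike shape, so that I don't exclude mutants just because their trains falter.

2. Once a recording settles, I'll balance the bridge, note access resistance, and bring the cell to the starting potential used for all groups.

3. I'll deliver increasing 1 s steps with recovery time between them, going high enough to find the maximum rate or the point where firing fails. A repeat series will check baseline stability.

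4. I'll wash in Hm1a and deliver identical currents. Other cells will receive vehicle for the same duration, so I can account for drift.

5. Using one spike detection rule throughout, I'll count spikes per step and note how late into each step firing persists. Recordings that exceed a preset limit for access change will be dropped.

6. I'll compare the drug and vehicle changes, allowing for cells from the same mouse, and set the treated curves beside the wild-type ones to judge how complete any recovery is.

If treated mutant cells move toward wild-type firing and vehicle cells do not, I can report a recovery of that size. I'm going ahead with the long steps.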